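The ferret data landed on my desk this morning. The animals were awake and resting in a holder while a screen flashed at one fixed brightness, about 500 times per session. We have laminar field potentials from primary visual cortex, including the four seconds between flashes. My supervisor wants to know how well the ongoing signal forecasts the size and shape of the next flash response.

Ordinarily I would pair onset voltage with 1–5 Hz power divided by 1–50 Hz power, but that numerator was inherited from anesthetized animals and may understate predictability in waking ones. Before adding channels, I will sweep its lower edge upward from 1 Hz and its upper edge from 5 to at least 40 Hz, letting cross-validation on each session's training trials decide. Awake mouse barrel cortex typically favors an upper edge around 25–30 Hz. Ferrets may differ, so I will test the winner against 1–5 Hz on a reserved 30% and report both.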